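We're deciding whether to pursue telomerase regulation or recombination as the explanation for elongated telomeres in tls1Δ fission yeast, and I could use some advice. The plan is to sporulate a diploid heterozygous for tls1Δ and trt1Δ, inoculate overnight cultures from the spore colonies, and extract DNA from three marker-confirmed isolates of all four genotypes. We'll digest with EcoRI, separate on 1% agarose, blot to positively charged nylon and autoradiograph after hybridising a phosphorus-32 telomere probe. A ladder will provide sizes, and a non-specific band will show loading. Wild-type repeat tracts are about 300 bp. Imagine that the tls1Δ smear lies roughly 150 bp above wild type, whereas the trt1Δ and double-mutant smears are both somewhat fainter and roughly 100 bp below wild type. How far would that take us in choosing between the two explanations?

The step that your markers, ladder and loading band cannot see is what happens to the cells between germination and harvest. Without telomerase, fission yeast progressively loses its telomeres, and survivors commonly circularise their chromosomes. If these had taken over, both trt1Δ genotypes could look alike regardless of what Tls1 does.

Circular survivors, however, have lost their telomeric repeats and would give essentially no terminal smear. Yours would show a smear only 100 bp below wild type, implying roughly 200 bp of remaining repeats, and shorter tracts bind less probe, which accounts for the fainter signal. A spore colony plus an overnight culture represents roughly 30 to 35 divisions, generally too early for survivors to dominate. A minority with circular chromosomes would weaken the signal without moving it.

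Conversely, might sampling be too early for recombination to show itself? The tls1Δ single mutant answers that, because it comes from the same diploid and ends up 150 bp above its wild-type siblings over a similar period. If that gain were independent of telomerase, the double mutant should lie well above trt1Δ. EcoRI terminal fragments are roughly 1 kb, so a 1% gel would readily show a difference of that order, although a few tens of base pairs could hide within the smears.

The result would therefore take you far enough to choose telomerase regulation. Matching short smears in trt1Δ and the double mutant show that the elongation requires telomerase, and argue strongly against recombination as an independent source of the extra length. They would not tell you whether Tls1 acts on the enzyme itself or indirectly, for example through the telomere proteins that limit its access, and that is the question I would pursue next.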